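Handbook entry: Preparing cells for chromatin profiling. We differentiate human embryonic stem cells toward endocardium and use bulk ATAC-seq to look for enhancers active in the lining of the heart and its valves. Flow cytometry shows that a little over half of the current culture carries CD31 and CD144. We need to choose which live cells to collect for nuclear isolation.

Most people would take every CD31+ CD144+ cell, but that gate also admits vascular endothelium, whose open chromatin would be credited to endocardium. Split it first.

1. Stain unfixed cells for viability, CD144, LEPR and CLDN5. LEPR is enriched in endocardium, valves included, while CLDN5 marks vessels. Avoid selecting on NPR3, which would lose the valve cells and their enhancers.
2. Use antibodies to extracellular epitopes and run a live vascular control, because antibodies to the CLDN5 tail make all intact cells look negative.
3. Gate live CD144+ singlets, and set LEPR and CLDN5 limits with fluorescence-minus-one controls to account for background.
4. **Collect LEPR+ CLDN5− cells.** Process CLDN5+ cells separately to reveal which peaks are vascular.
5. Reserve cells for qPCR. Both fractions should express CDH5, with ADGRG6 higher in the endocardial one and PDGFB in the vascular one. Genes outside the sorting panel give an independent check.

The sort has been shown with only one iPSC line and protocol, so pilot it on embryonic stem cells. It leaves chamber and valve cells together, so label the libraries endocardial-enriched.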